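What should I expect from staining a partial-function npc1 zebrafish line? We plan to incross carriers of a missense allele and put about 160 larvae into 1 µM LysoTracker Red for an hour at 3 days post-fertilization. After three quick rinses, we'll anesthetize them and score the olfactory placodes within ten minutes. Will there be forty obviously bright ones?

Best answer: Scoring so soon mostly tells you how much label went in. If a defect chiefly slows the label's departure, there is little to see until the normal animals have had time to lose theirs.

Your 120 or so siblings will still be full of dye, so I'd expect overlapping brightness, and the top forty would probably be a mixture of genotypes. Even null mutants are only slightly brighter when freshly stained. What identifies them is that their placodes stay bright after about two hours of washout, presumably owing to enlarged lysosomes.

Leave your rinsed larvae in dye-free egg water, dark and at 28.5°C, with stained wild types for reference. A milder allele may retain less dye, so score at one, two and three hours and genotype both classes. Use the stain for sorting only if the larvae that remain bright prove to be homozygotes.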